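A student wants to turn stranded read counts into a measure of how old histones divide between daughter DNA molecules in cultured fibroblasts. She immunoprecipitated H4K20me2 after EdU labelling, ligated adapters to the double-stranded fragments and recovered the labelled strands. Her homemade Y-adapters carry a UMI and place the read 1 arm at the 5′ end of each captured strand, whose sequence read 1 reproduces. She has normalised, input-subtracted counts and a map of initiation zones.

Begin by tying each read to a physical strand. Here read 1 reproduces the captured strand, so forward signal F measures nascent forward DNA and reverse signal R measures nascent reverse DNA. That correspondence reportedly reverses in SCAR-seq with IDT xGen UDI-UMI adapters, requiring (R − F)/(R + F). Her adapters preserve it, and a UMI alone is no reason to change the sign.

Now let p be the fraction of marked histones on the leading daughter. Polymerases extend DNA from 5′ to 3′, so a rightward fork makes the forward strand continuously. For total signal N, this gives F = Np and R = N(1 − p). It follows that

(F − R)/(F + R) = 2p − 1.

At a leftward fork, the reverse strand is made continuously, and the same expression equals 1 − 2p. Mixed fork directions shrink both values towards zero.

Since forks travel outwards from initiation zones, p above one half produces negative values on the left and positive values on the right. She should apply this usual score unchanged, with a control of known bias as her routine check.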